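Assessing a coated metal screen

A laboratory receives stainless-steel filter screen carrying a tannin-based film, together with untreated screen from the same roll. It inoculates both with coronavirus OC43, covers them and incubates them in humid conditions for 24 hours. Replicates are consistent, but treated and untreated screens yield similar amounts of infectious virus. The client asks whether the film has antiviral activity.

Similar recovery does not establish that the film is inactive. Untreated stainless filter can itself reduce recoverable OC43 by more than ten-thousandfold under these conditions, concealing a coating's effect.

Repeat the assay with at least three empty sterile plastic dishes, matched for inoculum, cover, time and recovery. Obtain mean log₁₀ titres per cm² for untreated screen at time zero (U₀) and for incubated plastic (P), untreated screen (U) and coated screen (C). Natural decay is U₀ − P, substrate activity is P − U, and the standard reduction is U − C. The nonstandard difference P − C describes the whole article, including exposed metal and any retention of virus.

When U lies far below P, dry 75 µL of virus on 2.5 cm squares and on plastic, uncovered in a safety cabinet for about three hours. Recover and titrate, attributing U − C to the film only if U remains near P.

Evidence for the steel effect is limited, and other viruses may be barely affected. Verify each combination of virus, substrate and exposure.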